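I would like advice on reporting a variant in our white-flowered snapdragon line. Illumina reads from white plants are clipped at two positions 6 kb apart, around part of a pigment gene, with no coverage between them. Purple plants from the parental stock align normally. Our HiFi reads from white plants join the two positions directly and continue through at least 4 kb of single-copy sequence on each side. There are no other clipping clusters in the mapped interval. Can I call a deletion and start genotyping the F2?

Clipped alignments arise when only part of a read matches the reference at a given place. That happens at real junctions, and also when DNA missing from the reference is parked on a short repeat at an intact site. The second possibility matters when short reads are the only evidence of location. Your HiFi reads already cross the entire event from one unique flank to the other and account for both clusters, so go ahead and call the deletion.

1. Take the coordinates from the HiFi consensus, left-align the call, and note any microhomology at the join.

2. Record which exons or regulatory sequences are lost.

3. Design a three-primer assay, with two primers outside the deletion and one inside, giving short products of distinguishable sizes.

4. Check it on both parents and an F1, then score the F2 and compare genotype with flower colour.

You need no further sequencing to locate this variant. Showing that it causes white flowers will take a functional test, such as complementation.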